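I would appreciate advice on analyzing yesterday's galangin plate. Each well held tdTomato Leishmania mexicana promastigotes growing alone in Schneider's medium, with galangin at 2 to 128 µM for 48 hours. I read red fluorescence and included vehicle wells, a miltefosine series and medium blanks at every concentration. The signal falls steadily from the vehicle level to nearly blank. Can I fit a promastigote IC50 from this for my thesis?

Yes, fit it in the usual way. Galangin and other flavonol aglycones cause trouble in macrophage cultures, where tens of micromolar can leave a red background that resists washing and blank subtraction, probably because the host cells retain compound. Those experiments need counts of stained amastigotes. Your promastigotes grew alone, and fluorescence remains usable for galangin in that setting. A steady fall to nearly blank is consistent with this.

Subtract the matching medium blank from each reading. Calculate inhibition as 100 × (1 − corrected treated signal/corrected vehicle signal), then fit it against log concentration by nonlinear regression. Your doses lie on both sides of 50%, so the estimate will fall within the tested range. Check that miltefosine behaves as it normally does in your lab, repeat with independent cultures, and give the IC50 with a confidence interval.

You do not need slides for this result. Label it as a 48-hour promastigote IC50, since it establishes neither potency nor assay reliability inside macrophages.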